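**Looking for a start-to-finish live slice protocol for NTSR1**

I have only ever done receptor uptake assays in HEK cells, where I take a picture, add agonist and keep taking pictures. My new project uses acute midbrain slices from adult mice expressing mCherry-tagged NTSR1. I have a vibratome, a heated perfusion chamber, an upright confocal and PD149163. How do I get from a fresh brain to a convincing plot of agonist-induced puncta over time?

**Accepted answer**

Unlike your cultures, midbrain tissue has its own stores of neurotensin, and sectioning probably releases some. If you simply rest the slices and image them, part of the response may already be spent. **Park them in 1 μM SR48692 until the moment you image.** This antagonist protects the surface pool and binds reversibly. Whatever follows the slice into the chamber will not stop a strong agonist dose from working.

Make two solutions and bubble both with carbogen.

| Component | Cutting (mM) | ACSF (mM) |
|---|---|---|
| NaCl | 87 | 125 |
| Sucrose | 75 | 0 |
| NaHCO₃ | 25 | 25 |
| Glucose | 25 | 25 |
| KCl | 2.5 | 2.5 |
| NaH₂PO₄ | 1.25 | 1.25 |
| CaCl₂ | 0.5 | 2 |
| MgCl₂ | 7 | 1 |

1. Make 250 μm slices in cutting solution at 4 °C.
2. Warm them in it to 33 °C for 30 minutes. You can start SR48692 here, though the best timing is unknown.
3. Keep them at room temperature in cutting solution, always with 1 μM SR48692.
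4. Perfuse one slice with plain ACSF at 31–34 °C and capture your time-zero stack.
5. Introduce 10 μM PD149163 and take four more stacks, 15 minutes apart.
6. Plot vesicle-sized puncta relative to that slice's time zero. A few starting puncta are normal.
7. Repeat with no treatment, and with antagonist present throughout. Those curves should be flat or gently falling, and your agonist curve should leave them by 15–30 minutes.
8. Before another experiment, swap out anything the agonist contacted. Flush antagonist-exposed equipment with 70% ethanol, then water.

If membranes are well labeled but uptake lags, allow more time in plain ACSF first. Don't trust this design for EC50 values, low doses or onset rates, where traces of blocker could matter. The evidence for the benefit is modest, so measure it early by also stimulating slices that never saw SR48692.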